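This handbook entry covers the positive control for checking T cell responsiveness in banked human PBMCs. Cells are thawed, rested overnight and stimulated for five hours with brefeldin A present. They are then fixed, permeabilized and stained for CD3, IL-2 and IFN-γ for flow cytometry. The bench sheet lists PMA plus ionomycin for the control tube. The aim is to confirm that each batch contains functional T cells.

1. Check the endpoint. Ionomycin is dispensable for 30-minute IκBα and phospho-p65 measurements, where PMA alone shifts essentially all T cells. This assay measures cytokine production, so the usual pairing is correct.
2. Add both reagents at the bench sheet's doses, because strong cytokine expression also requires calcium-dependent NFAT activation.
3. Incubate for five hours at 37°C with brefeldin A, which keeps the cytokines inside the cells.
4. Score cytokine-positive T cells against an unstimulated tube to account for background. Expect some negatives, since not every T cell makes these cytokines.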